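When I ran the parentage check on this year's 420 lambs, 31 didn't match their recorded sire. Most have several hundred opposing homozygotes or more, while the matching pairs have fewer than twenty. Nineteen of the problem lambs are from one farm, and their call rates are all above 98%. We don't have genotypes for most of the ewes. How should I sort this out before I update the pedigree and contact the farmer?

Treat the 31 as real mismatches and search for their true sires first. That gap is too large for ordinary genotyping error, and you don't need the ewes for this.

Compare each lamb with every genotyped ram, using the same markers and your existing threshold. Recheck any borderline counts separately, then look at the pattern:

- If lambs match another ram on the farm, suspect mating records, a backup ram or a fence jumper, and check lambing dates against joining dates about 147 days earlier.
- If all of a ram's lambs fail but look like half sibs, his sample may be wrong or an ungenotyped ram sired them. Resample him first.
- If failures cluster by plate or sampling order, or genomic sex disagrees with the records, suspect swapped samples, which high call rates don't rule out.
- If a lamb is also unrelated to its recorded twin, suspect mismothering or a tag error.

Reassign where one ram clearly matches and was plausibly there. Otherwise set the sire to unknown, keep the original record, and hold back doubtful genotypes until resampled.

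Then ring the farmer with the 19 tags and likely sires, presenting it as a routine check. Ask for mating groups, fostering notes and tissue from any ungenotyped rams, including ram lambs, before they're sold.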